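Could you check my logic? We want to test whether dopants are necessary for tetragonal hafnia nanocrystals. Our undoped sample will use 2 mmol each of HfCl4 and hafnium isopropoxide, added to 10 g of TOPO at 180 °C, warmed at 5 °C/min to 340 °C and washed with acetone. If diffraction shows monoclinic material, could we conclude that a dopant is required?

Your sample will experience a whole range of temperatures with its reactants present. When a solid can form partway through such a range, its structure may reflect that history as much as its composition.

Your hafnia probably nucleates between 200 and 340 °C, where elongated growth is favoured. That schedule gives monoclinic rods, so you would be blaming the missing dopant for something the heating did.

The same undoped mixture gives tetragonal dots when it meets TOPO that is already hot. Premix the solids in a glovebox, bring the solvent alone to 340 °C under argon, and add them in one portion with vigorous stirring, using a shield and venting into the hood. Adding at 390 °C also works, with slightly smaller particles. Make your undoped sample this way, and check its phase before claiming anything about dopants.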